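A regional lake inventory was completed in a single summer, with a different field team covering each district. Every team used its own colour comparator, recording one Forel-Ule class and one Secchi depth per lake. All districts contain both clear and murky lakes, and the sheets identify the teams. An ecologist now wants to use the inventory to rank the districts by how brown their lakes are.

Count each team's readings of 12 or more in turbid lakes before comparing districts. The reason follows from how a reading is made.

An observer picks the nearest available colour. With both Forel (1-11) and Ule (12-21) sets, a lake of true class C scores about C. With Forel alone, it scores at best min(C, 11), or is left blank. A class 17 lake thus loses at least six classes while still looking valid, and district medians partly rank the equipment.

Now let a team visit n turbid lakes, provisionally those with Secchi depths of 2 m or less. Let p be the fraction of comparable lakes reaching 12 among teams evidently using both sets. A fully equipped team should log about n × p high readings, whereas a Forel-only team logs none. When n × p is large, a count near zero therefore suggests a cap, whether or not one was recorded.

Omit that team's entire colour record, since omitting only its murky lakes leaves a biased sample. Districts can truly differ, particularly where green blooms dominate, so check the inference against bloom notes and excess 11s or blanks. If few teams remain, compare transparency instead.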